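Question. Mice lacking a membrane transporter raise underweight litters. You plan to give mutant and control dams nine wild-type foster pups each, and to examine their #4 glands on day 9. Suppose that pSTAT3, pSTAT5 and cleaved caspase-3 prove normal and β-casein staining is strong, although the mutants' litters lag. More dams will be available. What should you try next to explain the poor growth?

Model answer. An inherited defect in the pups is the obvious concern, but all of them are wild-type fosters.

The weak point is the jump from one normal component to a normal system. If components work side by side and can stop separately, their total can be low even though the one inspected passes every test. Here the litter is fed by five pairs and only one has been assessed. Turning straight to milk composition or ejection could therefore mean abandoning the true explanation, and β-casein staining gives no assurance that enough milk is delivered.

The next step is to examine the thoracic #3 glands, which can involute prematurely despite normal #4 markers in the same dam. How often this happens, and why, are unknown.

In the new dams, inspect all pairs, record teat use and pup deaths, and collect #3 and #4 separately. Run the full panel on both against position-matched controls. Alveolar loss with raised pSTAT3, increased cell death and reduced pSTAT5 indicates involution. If #3 shows this, check whether the pups had abandoned it. If both positions are normal, move on to milk composition, ejection and maternal care.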